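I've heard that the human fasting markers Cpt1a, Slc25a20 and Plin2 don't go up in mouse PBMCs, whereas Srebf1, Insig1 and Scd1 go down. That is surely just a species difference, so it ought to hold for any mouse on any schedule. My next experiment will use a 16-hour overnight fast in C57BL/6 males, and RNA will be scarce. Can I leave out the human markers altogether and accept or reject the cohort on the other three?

I should run both panels on my own schedule before cutting either. The pattern I heard about belongs to young, chow-fed C57BL/6 males fasted for 24 hours. In them, Cpt1a and Slc25a20 show no clear rise, Plin2 drops, and the three SREBP-1 genes fall, so relying on the human PPARα markers can make a good fast look bad. Even there, results differ from lab to lab.

My shortcut treats species as the settled cause. It is a likely one, but the human and mouse conditions also differ in fast length, baseline feeding and circadian phase. Mice at 24 hours may just be at another stage of fasting, in which case 16 hours could look different. Matched time courses in both species would resolve that. To choose my markers, I only need a local check.

1. I'll take 200 μl of fed blood two hours after lights-on.
2. A week later, I'll fast the same mice. The 24-hour version starts and ends at that hour, so for mine I'll remove food 16 hours beforehand and keep the sampling time identical.
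3. I'll verify that the animals lost weight and that their blood ketones rose.
4. I'll isolate PBMCs the same way on both days and reserve enough cDNA for all six targets, with Srebf1a primers for Srebf1.
5. I'll check that fasting leaves my reference genes unchanged.
6. I'll calculate each animal's fasted-to-fed ratio and judge the direction across the group, without rejecting individual weak responders.

If nothing responds, I'll review the number of mice, their baseline feeding, the detection limits and the cell composition before trusting either panel. If the PPARα targets rise, I can use them on this schedule. If only the SREBP-1 genes behave as expected, I'll keep the samples and save RNA by running just those three in later cohorts.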